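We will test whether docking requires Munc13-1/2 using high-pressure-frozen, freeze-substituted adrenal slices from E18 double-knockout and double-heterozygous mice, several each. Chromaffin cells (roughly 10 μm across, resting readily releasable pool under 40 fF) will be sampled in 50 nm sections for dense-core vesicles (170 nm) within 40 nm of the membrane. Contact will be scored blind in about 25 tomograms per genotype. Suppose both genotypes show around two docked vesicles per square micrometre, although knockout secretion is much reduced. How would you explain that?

It helps to convert both measurements into vesicles per cell. A 10 μm cell has roughly 300 μm² of surface, so two per square micrometre means about 600 docked vesicles. Each 170 nm vesicle adds about 0.9 fF, so a releasable pool under 40 fF is at most about 45 vesicles, or 7% of them.

Losing every one would take the density from 2.0 to about 1.86 per square micrometre. Your 25 tomograms will probably capture only tens of docked vesicles per genotype, giving roughly 15–20% counting error. Even doubling the pool to include slowly releasable vesicles leaves the loss hard to see. Sustained secretion draws on vesicles primed after stimulation begins, which resting tissue cannot reveal.

Could preparation hide a difference? High-pressure freezing and tomography preserve and resolve contact well, so that is a lesser concern, but they cannot tell you which touching vesicles are primed.

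The likeliest explanation is that most visibly docked vesicles are unprimed and reach the membrane without Munc13-1/2, while secretion depends on a small minority that your counts cannot resolve. You can conclude that bulk morphological docking does not require these proteins. You cannot conclude that they act only after docking, because failure to dock the releasable subset would give the same result.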